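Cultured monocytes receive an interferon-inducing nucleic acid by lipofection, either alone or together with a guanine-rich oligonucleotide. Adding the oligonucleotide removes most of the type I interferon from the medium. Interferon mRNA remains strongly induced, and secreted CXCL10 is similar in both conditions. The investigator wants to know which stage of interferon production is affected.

**1. Most people would first troubleshoot the interferon assay, trusting CXCL10 as proof of working protein synthesis. Why does this fall short?**

CXCL10 can escape a global translational shutdown that silences interferon. Its secretion can look normal even while cells lose viability.

**2. What should be measured instead?**

Measure viability and profile polysomes, including untreated cells and an equal-mass control oligonucleotide with thymines replacing the terminal guanines. About eight hours after transfection, add 100 µg/ml cycloheximide, separate cytosolic lysate on a 10–50% sucrose gradient, and record absorbance at 254 nm. Loss of polysomes indicates global shutdown. If translation is normal, investigate secretion, protein stability and assay interference.

**3. How would you show that CXCL10 escapes?**

Collect about four fractions and add equal foreign RNA to each before extraction and RT-qPCR. For each transcript, divide each fraction's 2^(Ct_spike − Ct_target) by the sum across fractions. IFNB1 moving lighter while CXCL10 moves heavier indicates escape. Direct evidence comes from THP-1 cells, so verify this in your own cells.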